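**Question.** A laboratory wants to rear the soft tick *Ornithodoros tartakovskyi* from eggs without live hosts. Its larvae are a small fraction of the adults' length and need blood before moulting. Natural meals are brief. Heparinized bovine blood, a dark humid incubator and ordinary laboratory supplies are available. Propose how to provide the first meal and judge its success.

**Model answer.** The stages differ greatly in size, so a method suited to one may not suit another. Artificial feeders usually put a barrier before the food, and the smallest users may be unable to cross it. Brief natural meals suggest a short membrane feed, but this could leave the larvae empty and halt the colony before any nymphs appear.

*O. tholozani* larvae have this difficulty, probably owing to their size, but they survive overnight immersion in blood and engorge. Whether that transfers must be tested, so compare a few membrane chambers with a few immersion tubes.

For immersion, place five larvae, 14–32 days after hatching, in 100 µL of the blood overnight at 35°C. Wash three times in phosphate-buffered saline, dry, and house individually. Record engorgement, deaths and moulting. Keep membranes if they work well, and otherwise expand immersion once it yields nymphs.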